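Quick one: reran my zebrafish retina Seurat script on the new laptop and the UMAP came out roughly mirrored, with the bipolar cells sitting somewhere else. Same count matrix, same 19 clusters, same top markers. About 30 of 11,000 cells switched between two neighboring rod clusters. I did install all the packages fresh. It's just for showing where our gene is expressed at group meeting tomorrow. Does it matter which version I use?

No, either is fine. UMAP orientation and the placement of separate clusters are largely arbitrary, and fresh package versions can change both, even with the same seed. Thirty cells swapping between neighboring rod clusters is equally harmless.

Use whichever matches your other slides, or the old one if the group already knows that layout. Save the object with saveRDS so you can replot the same coordinates later.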